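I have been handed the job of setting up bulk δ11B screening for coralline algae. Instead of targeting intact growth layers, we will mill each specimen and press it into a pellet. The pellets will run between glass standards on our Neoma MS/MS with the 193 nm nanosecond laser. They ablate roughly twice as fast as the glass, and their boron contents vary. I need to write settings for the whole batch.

My first instinct is to halve the beam area on the pellets so that the plasma receives equal masses. That habit comes from older instruments, though. On ours, equal diameters should work best despite the faster ablation, and a smaller beam would just lose precision.

Could I open the beam for the weak pellets alone? That would be worse. Going wider than the glass beam tends to raise δ11B here, even though loading arguments predict a drop. I could create a false link between low boron and heavy isotopes.

So I will try 70 μm, 4.5 J/cm² and 12 Hz on the weakest pellet, aiming for about 40 mV of 11B on 10^11 Ω amplifiers. Whatever I settle on applies to every pellet and the glass, in the same mode, with diameters no more than 10 μm apart.

Little evidence exists across materials, so I will run one homogeneous pellet in triplicate below, at and above the fixed glass diameter and compare the means. Separately, my pressed reference carbonates must match their accepted values within combined uncertainty.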